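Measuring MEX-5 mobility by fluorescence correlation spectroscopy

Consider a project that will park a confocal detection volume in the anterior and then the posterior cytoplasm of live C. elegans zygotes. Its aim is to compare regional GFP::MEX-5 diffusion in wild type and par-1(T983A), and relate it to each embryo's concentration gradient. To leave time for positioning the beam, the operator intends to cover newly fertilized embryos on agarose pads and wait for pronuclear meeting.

The waiting period needs attention first. Zygotes carrying par-1(T983A) can yield inconsistent gradients when flattened on a pad, and changing the detector leaves that preparation unchanged. An identically mounted wild type need not cancel the error.

Before collecting correlation curves, mount each strain both before and during pronuclear migration, using ordinary pads and spacers thicker than the egg. Compare gradient means and scatter at meeting. Changes restricted to pads indicate the mount, while changes in early embryos on both supports indicate the earlier preparation.

Where early embryos differ, the remedy to attempt first is to leave them in the uterus while they polarize. Align the optics beforehand, and stage by transmitted light immediately after covering. Require a maternal pronucleus already travelling toward its partner, since two pronuclei can be visible before migration starts. Reject younger or ambiguous embryos of either strain before any fluorescence is seen. Record at meeting, because the mutant's shallow gradient declines further in mitosis.

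Try spacers if pads also alter late embryos, and retain the leisurely early start only if mounting makes no difference.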